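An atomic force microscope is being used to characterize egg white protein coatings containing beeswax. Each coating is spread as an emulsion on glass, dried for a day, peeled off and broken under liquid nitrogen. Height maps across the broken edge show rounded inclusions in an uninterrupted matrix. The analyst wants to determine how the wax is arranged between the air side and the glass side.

Slow drying lets wax move, potentially enriching both faces while leaving globules inside. Height maps, like fracture SEM, record relief. If the crack crosses waxy and protein-rich zones smoothly, layered and dispersed coatings look alike.

Distinguishing them therefore requires a lipid marker. Add Sudan III to the wax before emulsifying, view cross-sections by light microscopy against a wax-free coating, and survey both faces by SEM. Bands alongside inclusions indicate partial stratification, whereas dye throughout, with matching surface findings, indicates dispersion. Evidence for concealed bands is limited, so check each formulation.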